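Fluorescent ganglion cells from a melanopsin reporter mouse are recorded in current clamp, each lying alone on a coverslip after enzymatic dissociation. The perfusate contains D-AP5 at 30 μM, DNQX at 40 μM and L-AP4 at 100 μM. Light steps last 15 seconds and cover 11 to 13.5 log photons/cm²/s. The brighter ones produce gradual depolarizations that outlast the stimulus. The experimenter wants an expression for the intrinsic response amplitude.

Begin with the sources that can change a ganglion cell's voltage during illumination. As a rough accounting, write

ΔV = M + G + N + F,

where M is the intrinsic melanopsin response, G is input through gap junctions, and N and F are the contributions of the ON and OFF pathways. Ordinary baseline subtraction measures M only when the other terms vanish.

In an intact flat mount, L-AP4 removes N, but 40 μM DNQX may leave part of F. The probable reason is that OFF bipolar cells still receive cone signals through GluK1 kainate receptors. They excite the ganglion cell in darkness, withdraw that excitation in light, and restore it at offset. F is then negative throughout the step, and a burst may follow. Adding the GluK1 antagonist ACET at 1 μM largely removes this term. Findings vary across laboratories, and population spiking may not reveal it, so anyone using intact retina should check voltage before and after ACET.

Here, however, each cell has been dissociated and lies alone. It has no bipolar synapses, so N and F are zero however well DNQX works. It has no coupled neighbors, so G is also zero. Therefore ΔV = M, ACET is unnecessary, and the usual calculation applies:

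1. Extract the lower envelope of the voltage trace so that spikes do not inflate the average.
2. Average the envelope during the preceding darkness to obtain V(dark).
3. Average it from 10 to 15 seconds after light onset to obtain V(light). This late window gives the slow response time to develop.
4. Calculate M = V(light) − V(dark).
5. Repeat at each intensity, allowing recovery to baseline between steps, and plot M against log intensity.
6. Inspect the decay after offset separately.

The gradual rise and prolonged decay already observed agree with melanopsin, and M can be reported as the intrinsic response amplitude.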